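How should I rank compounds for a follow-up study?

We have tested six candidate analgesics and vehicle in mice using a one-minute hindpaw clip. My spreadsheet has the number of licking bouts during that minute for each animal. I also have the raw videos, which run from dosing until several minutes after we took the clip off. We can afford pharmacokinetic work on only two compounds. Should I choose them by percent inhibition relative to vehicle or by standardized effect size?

Rescore the videos before you rank anything. Both statistics reward a fall in licking, and a compound that makes pain worse can produce one. Strongly responding mice shake the clipped paw, apparently at the expense of licking it, so your spreadsheet could put a sensitizer in first place.

The two additions that matter most are shaking time during the pinch and licking after release. Write these down as main outcomes, alongside licking during the pinch, before reopening the files.

Divide each video into an unstimulated post-dose baseline, the clip minute and an equal period after release for every mouse. Five minutes is a reasonable target. Check that vehicle mice settle within the footage you have, and pilot a longer recording if they do not. In each segment, mark when every bout of shaking or paw licking begins and ends, then total the seconds and bouts. Don't try to count single licks.

Now decide which compounds are eligible:

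- Keep those that lower responding without another pain behavior appearing in its place, provided movement is intact.
- Set aside those that increase shaking and leave mice licking long after vehicle animals have settled. That is a heightened response, however good the percent inhibition looks.
- Investigate any that cause shaking or licking at baseline, extra jumping or escape attempts, or abnormal open-field behavior. Sedation and hypervigilance both complicate the reading.

To order the eligible compounds, you can use (shaking seconds + licking seconds) / seconds observed with the clip on, with overlap counted once. It has not been validated and can hide a behavioral switch, so keep the separate columns in view.

The reversal has little evidence behind it so far, and its mechanism is inferred. Plot each animal's shaking against its licking and look through the bout timelines. Then confirm your finalists with another sustained stimulus, such as mustard oil. Heat latency and formalin can miss an effect.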